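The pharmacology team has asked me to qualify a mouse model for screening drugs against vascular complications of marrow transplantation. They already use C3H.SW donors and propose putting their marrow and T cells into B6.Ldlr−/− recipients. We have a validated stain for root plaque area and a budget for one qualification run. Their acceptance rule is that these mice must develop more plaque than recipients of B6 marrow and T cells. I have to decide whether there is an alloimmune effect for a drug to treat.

That rule could make me reject a useful model. Switching donors replaces the macrophages in the lesions, along with whatever susceptibility they inherit. With resistant BALB/b donors, plaque can fall below the syngeneic level even though the T cells aggravate it. I do not know whether C3H.SW marrow behaves similarly.

I will rewrite the rule around C3H.SW marrow plus T cells versus C3H.SW marrow alone, which should provoke little graft-versus-host disease. The first group's mean plaque area minus the second's is the effect a drug would target. A concurrent B6 pair will tell me whether merely adding T cells does as much. I will accept the model if the C3H.SW increase is convincing and exceeds the B6 change in an interaction test, with comparable weight and survival.

The supporting evidence covers one other strain pairing, and laboratories do not all agree. I will therefore check the donor effect myself by comparing the two marrow-only groups before interpreting anything across strains. I will also measure cholesterol fractions, since the added plaque might arise through lipids.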